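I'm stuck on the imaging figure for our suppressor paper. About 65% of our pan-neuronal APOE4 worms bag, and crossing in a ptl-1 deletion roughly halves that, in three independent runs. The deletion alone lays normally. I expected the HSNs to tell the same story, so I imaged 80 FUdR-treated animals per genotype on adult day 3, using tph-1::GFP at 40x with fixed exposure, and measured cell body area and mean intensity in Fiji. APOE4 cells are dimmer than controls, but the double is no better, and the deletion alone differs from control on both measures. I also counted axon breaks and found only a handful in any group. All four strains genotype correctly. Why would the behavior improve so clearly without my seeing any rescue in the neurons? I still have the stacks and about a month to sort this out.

My best bet is that your measurements miss a rescue in axon shape. GFP intensity reflects tph-1 expression, soma area says little about function, and the deletion shifts both by itself.

This week, rescore the stacks blind for the axon's path from soma to vulva. Normally it runs anteriorly then turns ventrally, or runs directly ventrally. Count extra right-angle turns, 45° stretches and hooks as abnormal, even in unbroken axons. These resemble guidance errors but accumulate in adults. Compare the double with APOE4 by chi-squared test, and check that all four genotypes rank as they do for bagging.

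Separately score blebbing, abnormal branching and missing HSNs, confirming losses by DIC since dim cells can look absent. Then image about 30 animals per genotype at L4 to check for developmental defects, ideally with a presynaptic RAB-3 marker if one is ready. Keep FUdR for adults, since internal larvae may distort HSNs.

Alongside that, test egg laying in serotonin (5 mg/ml) and fluoxetine (0.5 mg/ml). Serotonin bypasses HSNs while fluoxetine largely needs them, so a selectively restored fluoxetine response supports HSN rescue. An improved serotonin response points downstream, toward vulval muscle. Either would make a useful figure, even with unchanged morphology.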